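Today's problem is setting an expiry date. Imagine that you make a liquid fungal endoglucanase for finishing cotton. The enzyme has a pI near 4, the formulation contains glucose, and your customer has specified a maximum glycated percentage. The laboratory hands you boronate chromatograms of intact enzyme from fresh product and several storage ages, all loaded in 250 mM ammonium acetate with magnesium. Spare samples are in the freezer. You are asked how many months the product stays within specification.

You will be tempted to plot the retained percentage against age and see where it meets the limit. But ask what was retained. In such a salty buffer, an acidic enzyme can adsorb with no sugar attached. Your curve could sit too high, and you would discard good product early. Nor can you assume that the error is the same at every age.

So go back to the freezer. Pass the samples through size exclusion to get rid of sugar and other UV absorbers. Prepare 100 mM ammonium acetate, taken to pH 8.6 with sodium hydroxide, and leave every other salt on the shelf.

Now comes the part to remember. Run fresh and aged enzyme at acetate levels on either side of that value. You want the fresh material to bind as little as possible, so go as low as you can while replicate runs still agree. Most glycated enzyme can remain captured at 100 mM.

You must also get it off again, or you will promise too long a life. Put 400 mM sorbitol in the same buffer, and prove that adding more brings off no more protein. On a 7.5 × 75 mm TSKgel Boronate-5PW column, work at 0.8 mL/min and 40 °C. Allow 6 minutes for loading, 10 for elution and 5 for cleaning in 100 mM acetic acid, then equilibrate again.

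Experience with this recipe extends to just one enzyme and column type, so take both fractions to the mass spectrometer. Abundant additions of 162 Da in the flow-through are your only reason to reconsider more salt. In the bound fraction, watch for unglycated storage products, such as a form 18 Da lighter, which subtracting time zero cannot remove. If you also want activity from an alkali-sensitive enzyme, add acetic acid immediately on collection.

Finally, take blank-corrected areas at 280 nm and divide bound by bound plus flow-through. Plot these apparent fractions, including the fresh value, and estimate when they reach the customer's limit.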